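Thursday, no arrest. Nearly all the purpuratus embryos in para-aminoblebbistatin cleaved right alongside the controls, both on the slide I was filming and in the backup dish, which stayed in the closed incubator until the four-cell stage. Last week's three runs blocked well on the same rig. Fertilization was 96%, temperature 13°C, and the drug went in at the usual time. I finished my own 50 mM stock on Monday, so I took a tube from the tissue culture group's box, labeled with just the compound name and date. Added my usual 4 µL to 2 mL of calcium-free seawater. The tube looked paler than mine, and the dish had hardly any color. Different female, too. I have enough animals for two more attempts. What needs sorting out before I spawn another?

Sort out what is in the borrowed tube. My bet is a weaker stock, given the pale tube and nearly colorless dish. Your usual addition gives 100 µM, whereas a 10 mM stock would give only 20 µM. The dark backup dish rules out the imaging light, and a different female wouldn't explain the color.

Ask whoever made it for the concentration, solvent, storage history and original vial, checking that it is the active enantiomer. Thaw it fully, vortex and look for undissolved material. If you can recover a trace of your old stock, compare equal dilutions by absorbance on a NanoDrop. That checks concentration, though not activity.

The safest fix is fresh 50 mM stock in dry DMSO, frozen in labeled aliquots. If you must use theirs and it is 10 mM, you need 20 µL per 2 mL. That raises DMSO from 0.2% to 1%, so match it in the controls.

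Spawn only once you have a known stock, then split the eggs among DMSO, verified 100 µM and the borrowed tube at 4 µL. If only the verified dose blocks, you're done. Hold back unfertilized eggs in normal seawater at 13°C, so that if neither blocks, you can try earlier addition and 150 µM that day without spending your last animals.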